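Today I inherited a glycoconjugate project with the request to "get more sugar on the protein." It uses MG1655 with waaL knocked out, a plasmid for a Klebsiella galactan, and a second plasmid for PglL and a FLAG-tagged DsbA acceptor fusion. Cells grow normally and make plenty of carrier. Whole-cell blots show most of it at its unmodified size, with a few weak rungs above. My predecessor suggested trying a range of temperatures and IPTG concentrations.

Induction tuning can wait, because the chromosome may be the limit. MG1655 lacks O-antigen yet retains most of the genes for it, and these can hinder foreign glycosylation even without WaaL.

First I want a number from this strain. Using an unsaturated FLAG blot with background subtracted, I'll divide the full ladder signal by ladder plus unmodified band. Galactan antiserum and a no-PglL lane will authenticate the rungs, and staining a ligase-positive strain will confirm synthesis.

If the fraction really is low, I'll delete wbbH through wbbL with Lambda Red and remove the marker, sparing wecA and anything else the galactan requires. Parent and mutant will get the same plasmids and 1 mM IPTG at OD600 0.6-0.8, then 10-12 hours at 30 °C. I'll also assay purified conjugate sugar per litre, so that a drop in carrier cannot pass for progress.

A responsive system can gain around tenfold in yield, but the evidence is narrow and the mechanism unsettled. If my paired cultures look alike, glycan supply and expression balance come next.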